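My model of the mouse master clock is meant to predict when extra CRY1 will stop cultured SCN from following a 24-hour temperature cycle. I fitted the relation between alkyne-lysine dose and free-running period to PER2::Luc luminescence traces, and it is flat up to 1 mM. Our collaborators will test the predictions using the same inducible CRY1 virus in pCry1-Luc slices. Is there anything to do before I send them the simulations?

Rerun them with a stronger period response. Your curve comes from clocks in which CRY1's partner PER2 is a fusion protein, and the test slices, with unmodified PER2, are likely to slow more. Shift the curve upward by 0.7–1 h between 1 and 10 mM, leaving vehicle alone. Expect up to about twice the lengthening at the upper end and a real effect at 1 mM, which rescaling a flat segment would miss. This correction is tentative, so request free-running dose responses from both lines and refit before predicting entrainment.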